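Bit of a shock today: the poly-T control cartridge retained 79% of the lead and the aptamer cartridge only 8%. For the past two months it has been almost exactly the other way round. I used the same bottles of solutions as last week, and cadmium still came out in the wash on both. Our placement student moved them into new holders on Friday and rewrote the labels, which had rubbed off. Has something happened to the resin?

The resin is probably fine, and the cartridges were almost certainly swapped when they were relabelled on Friday. Damage could explain the aptamer losing its lead binding, but it wouldn't make poly-T gain the same performance. The unchanged solutions and normal cadmium behaviour fit a swap too.

Ask the student how they told the two apart, and compare any lot marks, bed heights or frits with old photos or notes. Then regenerate both and repeat your usual lead standard with freshly labelled collection tubes, alongside a known aptamer cartridge if you have one. If the reversal persists, the cartridges were swapped. If it disappears, today's fractions or autosampler positions were mixed up.

Since lead retention is what you're measuring, it's best to confirm identity independently before reassigning data. Test a little resin from each with a fluorescent oligo complementary to the aptamer, which should stay bound only to the aptamer resin after washing. If you can't sample the beds or doubt remains, pack a fresh pair from known stocks.

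Record the correction and flag every run since Friday. Scratch an ID into each cartridge body so that it survives the next change of holder.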